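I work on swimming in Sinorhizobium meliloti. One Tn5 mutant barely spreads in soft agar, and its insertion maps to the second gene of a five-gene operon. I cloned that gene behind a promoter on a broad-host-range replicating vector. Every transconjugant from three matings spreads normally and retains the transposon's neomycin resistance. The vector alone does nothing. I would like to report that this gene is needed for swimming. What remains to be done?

Find out whether genes three to five came back on in your rescued clones. Tn5 may have silenced them, and your plasmid shares sequence with the chromosome. One crossover beyond the insertion would put its promoter and an intact gene ahead of them while preserving neomycin resistance. The empty vector cannot do that, and separate matings can all give the same outcome. Evidence for this mechanism is limited and indirect, so test your own strains.

1. Run RT-qPCR for the downstream genes in the wild type, mutant, vector control and rescued clones, sampling the cultures whose swimming you score.
2. Look for repair with chromosomal primers outside the cloned fragment. Look for integration by pairing a vector primer with a chromosomal one. Recovering free plasmid does not exclude an integrated copy.
3. Read the results together. Swimming with downstream genes still silent means that gene two suffices for rescue. Swimming with their expression restored implicates only the operon.

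In the latter case, make an unmarked in-frame deletion, complement it from a distant site with minimal shared sequence, and verify expression again.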